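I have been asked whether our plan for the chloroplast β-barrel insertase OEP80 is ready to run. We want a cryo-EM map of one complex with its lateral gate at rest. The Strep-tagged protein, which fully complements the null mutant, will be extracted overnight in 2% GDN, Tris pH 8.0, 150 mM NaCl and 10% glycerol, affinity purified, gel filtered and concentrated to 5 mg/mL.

The obvious fear is that the tag spoils the protein, but full complementation answers that well enough.

What holds my attention is that a surface built to bind other proteins will spend all night tumbling in solution. A membrane keeps its residents upright and limits which parts can touch. Detergent lifts that restriction, so two copies may join in a way they never could in the cell, and a mild buffer gives them little reason to separate.

Here the candidate surface is the edge strand at the gate. In the related mitochondrial machine, SAM, such strands join two complexes upside down with their gates open. I don't know that OEP80 behaves likewise. If it does, I could report a gate held by its neighbour as the resting state, or lose much of a scarce sample in removing pairs.

So I want a pilot first. For fungal SAM, 200 mM arginine from solubilization through elution favours single complexes, probably by loosening nonspecific contacts, and is no longer needed at gel filtration. Nobody has established that it undoes existing dimers, so it has to go in before the detergent.

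I'll divide the membranes, give one half arginine in the extraction, wash and elution buffers, and recheck the pH. Both halves will be kept cold, gel filtered without it and compared by blue-native PAGE at 5 mg/mL. If arginine helps, intensity should move from a dimer band to a monomer band. I'll then scale up at the lowest dose that gives mostly single complexes with every subunit present on SDS-PAGE.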